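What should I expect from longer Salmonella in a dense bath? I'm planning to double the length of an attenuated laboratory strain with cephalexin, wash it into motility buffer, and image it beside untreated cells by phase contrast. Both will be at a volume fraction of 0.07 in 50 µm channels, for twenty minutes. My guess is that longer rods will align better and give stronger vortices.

Your prediction is about geometry, but your two samples will differ by a drug exposure. Whatever reshapes a living cell may also change how it sticks to others, and at densities where collisions are constant, the flow reflects both changes.

There is a specific reason to suspect that here. In E. coli, a close relative, cephalexin elongation can greatly increase clumping through the adhesin Antigen 43, even though isolated cells swim normally. The mechanism is unknown, so I can't say whether your strain's adhesins will respond similarly. If they do, clumps moving as units might look like the improved alignment you expect, though the error could go either way.

Nor would I count on stronger vortices from shape. With clumping removed by deleting flu, the Antigen 43 gene, E. coli of twice the length show weaker collective motion at equal volume fraction in channels like yours, with vortex size set by channel height. That rests on one strain, so treat it as a tentative forecast.

To get an interpretable answer, hold both preparations at 0.07 for twenty minutes and compare them by microscopy or settling. If neither aggregates, proceed. Otherwise identify the adhesin, which need not be Antigen 43, and use its deletion for both lengths. Check that the untreated mutant matches the parent in collective motion and chemotaxis, and that the long mutant cells swim normally and remain separate.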